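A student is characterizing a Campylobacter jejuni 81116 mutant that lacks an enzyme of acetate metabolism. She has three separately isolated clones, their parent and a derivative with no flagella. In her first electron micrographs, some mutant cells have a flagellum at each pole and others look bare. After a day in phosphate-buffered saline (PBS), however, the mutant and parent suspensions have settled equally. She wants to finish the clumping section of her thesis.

How far a C. jejuni suspension settles depends on the surrounding liquid as well as on the cells' flagella. The same mutant can look normal in one medium and defective in another.

**Question 1. Can she write that autoagglutination is unaffected?**

She can say only that she detected no difference in PBS. That buffer generally reveals complete loss of flagella, but a partly flagellated population may settle like its parent. Plain Mueller-Hinton (MH) broth can miss the difference too. Even a perfectly cloudy aflagellate control does not show that the assay can resolve an intermediate defect.

**Question 2. What should she do at the bench?**

She should use MH broth containing 0.002% Tween-20 and make 24 hours her main endpoint. She collects overnight growth of every strain from MH agar into MH broth, keeping all three clones because phase variation could mislead her in any one. For each strain, she fills three glass tubes with 5 mL at an OD600 of 1.0, with 10 µL of 1% Tween-20 per tube.

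She withdraws the top 1 mL at once and measures it against a matching blank. The other 4 mL stands untouched in room-temperature air. At 24 and 48 hours she gently takes another 1 mL from the top. Percent autoagglutination is 100 × (initial OD − later OD) / initial OD.

**Question 3. What would make a defect convincing?**

The clones should fall between the parent and the aflagellate strain at 24 hours. Catching up by 48 hours would suggest slower agglutination. Because the recipe is not established across genes and backgrounds, she should first run it alongside PBS and plain broth, sampling extra tubes earlier if both strains clear by 24 hours. She then repeats under fixed conditions with fresh cultures and reports each medium. Complementation, systematic flagellar counts and swimming in 0.4% MH agar provide independent checks.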